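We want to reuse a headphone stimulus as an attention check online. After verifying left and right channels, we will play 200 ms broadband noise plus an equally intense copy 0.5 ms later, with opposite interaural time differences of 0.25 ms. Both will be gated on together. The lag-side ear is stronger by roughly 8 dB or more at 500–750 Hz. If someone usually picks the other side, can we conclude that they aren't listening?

Reversed headphones would be the usual suspect, but your channel check excludes them.

The inference depends on one conspicuous cue defining the answer for an entire mixture. When coherent signals overlap, though, other frequencies can oppose that cue, and brief events can carry information that vanishes from averages.

Here the level advantage changes ears repeatedly across the spectrum and appears to yield little net pull. Attentive people mostly choose the lead, so you would discard good participants.

Gating the sounds on together doesn't prevent this. The overlap favors the lead by itself, even with neutral long-term phase, probably because hearing stresses interaural timing whenever a band's envelope is growing. Level differences do win for the lag when they agree across frequency, as with a delay equal to the time difference, but yours is twice that. Exclude nobody for choosing the lead. For the attention check, use a single noise with no time difference, made clearly stronger in one ear at all frequencies.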